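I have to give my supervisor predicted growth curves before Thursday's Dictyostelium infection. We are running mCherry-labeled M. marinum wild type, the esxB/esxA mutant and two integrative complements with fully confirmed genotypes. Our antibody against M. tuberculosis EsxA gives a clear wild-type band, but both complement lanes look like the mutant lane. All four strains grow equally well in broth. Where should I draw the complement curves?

Lanes like yours can arise when an integrated copy makes a little EsxA and the antibody detects only larger amounts. That little appears to be enough for intracellular growth, so keep both clones and draw their curves near wild type.

Label the prediction provisional, since the evidence is sparse and the minimum requirement is unknown. Check it in at least three independent infections with similar starting loads. From fluorescence fold changes at a preset time, calculate (complement − mutant)/(wild type − mutant). Reproducible values near one establish growth rescue even if the lanes stay blank.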